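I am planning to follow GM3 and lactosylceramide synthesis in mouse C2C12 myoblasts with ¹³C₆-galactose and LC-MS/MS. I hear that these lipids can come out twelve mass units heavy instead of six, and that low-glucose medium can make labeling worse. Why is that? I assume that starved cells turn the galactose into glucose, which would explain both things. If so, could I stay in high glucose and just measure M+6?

No, because the double label does not depend on starvation. In human skin fibroblasts, where the effect is known, M+12 is the main labeled form of both lipids even at 25 mM glucose, and M+6 accounts for under a third. The likely route is an epimerase turning labeled UDP-galactose into UDP-glucose, which then supplies the other hexose.

The possible loss in low glucose is less well understood. Its size is unsettled and its cause is unknown. Synthesis might slow, or a sudden medium switch might leave fewer healthy cells.

For your myoblasts, acquire both forms from the start, at 6.02 and 12.04 above each singly charged precursor. The extra transitions cost almost nothing. To settle the medium, give triplicate wells 2.5 mM tracer for 24 hours at either 5 or 25 mM glucose, changing nothing else. Calculate labeled lipid per milligram of protein and labeled fraction, counting both forms. If both are lower at 5 mM, stay at 25 mM. If neither is lower and protein yield is adequate, either medium will do. If they disagree, take the medium that favors the quantity you will report.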